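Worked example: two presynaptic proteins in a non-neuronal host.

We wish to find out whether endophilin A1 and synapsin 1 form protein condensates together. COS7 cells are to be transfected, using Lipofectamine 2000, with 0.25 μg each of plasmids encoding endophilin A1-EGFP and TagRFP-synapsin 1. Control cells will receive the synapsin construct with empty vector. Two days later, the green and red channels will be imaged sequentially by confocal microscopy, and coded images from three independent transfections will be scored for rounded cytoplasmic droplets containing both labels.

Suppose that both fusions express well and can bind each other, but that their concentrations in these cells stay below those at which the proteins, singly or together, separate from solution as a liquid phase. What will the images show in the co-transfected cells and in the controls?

Binding and phase separation are different events. Below the saturation concentration, endophilin and synapsin can form soluble complexes, but these are far too small to resolve. Any visible droplets would therefore need another source.

One candidate is membrane. Endophilin bends bilayers and synapsin gathers small vesicles, so together they might build vesicle clusters resembling condensates. That would require a large, persistent pool of suitable vesicles. COS7 cells lack synaptic vesicles, and endophilin mostly remains cytosolic or associates briefly with endocytic sites and tubules. Without a vesicle protein such as synaptophysin to generate that pool, convincing droplets are unlikely.

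The labels also have properties beyond fluorescence. EGFP and TagRFP can weakly self-associate, but the stated concentrations are already below the threshold for the fusions. TagRFP also tolerates acid, so protein delivered to lysosomes over two days may leave red specks. EGFP is largely quenched there, and such specks would appear in the controls too, without meeting the two-label criterion.

Among the handling steps, Lipofectamine can leave lipid and DNA particles in endosomes, but any autofluorescence should be faint beside well-expressed fusions. The empty vector balances the DNA load without supplying a binding partner, and sequential imaging minimises the bleed-through that could make a single-colour speck look doubly labelled. None of these is likely to concentrate both proteins into rounded bodies.

The co-transfected cells should therefore show diffuse green and red cytoplasmic fluorescence, with essentially no rounded droplets containing both labels. The controls should show diffuse red synapsin and no green signal above background. Occasional specks or membrane labelling would not alter that result. The two colours will overlap because they share the cytoplasm, which neither demonstrates nor excludes binding.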